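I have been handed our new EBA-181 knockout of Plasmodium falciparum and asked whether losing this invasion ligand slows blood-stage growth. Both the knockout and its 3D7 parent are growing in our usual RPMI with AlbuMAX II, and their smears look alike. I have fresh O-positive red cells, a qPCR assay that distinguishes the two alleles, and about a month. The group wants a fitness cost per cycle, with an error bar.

My first thought is to mix them in the medium they already occupy. But a ligand knockout that barely suffers in AlbuMAX can pay a cost several times larger in human serum, so I could wrongly call this gene dispensable. I need to compete the lines in both media in parallel.

I will split one base of RPMI 1640 with HEPES, glutamine and hypoxanthine. One part gets 0.5% AlbuMAX II, and the other gets 10% non-immune, blood-group-compatible human serum. A 50:50 blend makes a useful third arm. Supplement lots stay fixed, and all arms share red cells and handling.

Each line first spends two cycles alone in each medium, so that I don't mistake the shock of switching for a cost. Then I will mix synchronized rings 1:1 in replicate 5 mL wells at 5% hematocrit and 1% parasitemia, feeding daily and diluting regularly to 1%. I will sample at mixing and every cycle for eight cycles, since the loser could be nearly gone within five.

After calibrating the qPCR on known DNA mixtures, I will measure the knockout fraction p. For each well, I will regress ln[p/(1−p)] on the number of 48-hour cycles, leaving out points beyond the quantifiable range. The cost s is minus the slope. I will report s for each medium and test the cycle-by-medium interaction.

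An intermediate cost in the blend would support a supplement effect. The evidence for such effects is narrow, mainly concerning EBA-140, and the mechanism is unknown, so my ligand may behave differently. I should book a repeat with another serum pool and red cell donor, including an independent clone in both media. If the media agree closely, AlbuMAX will do for later work. Even finding no cost would only describe these media, and would not establish fitness in patients.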